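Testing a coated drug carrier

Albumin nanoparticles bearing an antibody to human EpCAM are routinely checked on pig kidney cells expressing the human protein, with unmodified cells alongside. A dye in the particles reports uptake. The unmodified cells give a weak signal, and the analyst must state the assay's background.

Unmodified cells may carry an ortholog that the antibody binds. Even cetuximab, which misses mouse EGFR, appears to recognize hamster EGFR, although genetic proof is lacking. Each antibody and species therefore needs testing.

Measure uptake in both lines with and without saturating free targeting antibody, added an hour early and kept present. Subtract vehicle blanks. Each line's blocked value is its background, and unblocked minus blocked is its receptor-dependent uptake. A reproducible drop in unmodified cells, absent with an isotype antibody, suggests uptake through pig EpCAM and should not be called nonspecific.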